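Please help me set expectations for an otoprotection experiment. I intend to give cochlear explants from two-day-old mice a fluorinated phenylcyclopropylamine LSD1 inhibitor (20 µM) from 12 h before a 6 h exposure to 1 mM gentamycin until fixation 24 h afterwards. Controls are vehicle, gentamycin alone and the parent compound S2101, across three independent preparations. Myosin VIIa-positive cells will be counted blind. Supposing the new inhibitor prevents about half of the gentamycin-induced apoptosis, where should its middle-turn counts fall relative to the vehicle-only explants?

Myosin VIIa counts tell you how many hair cells remain in the epithelium and still carry the marker. Dying cells can stain for a while, but 24 hours after such a strong exposure most should have fragmented or been extruded. An inactive compound would therefore give counts close to gentamycin alone.

An epigenetic drug might conceivably add positive cells by converting supporting cells. However, it would need to replace a sizeable share of the lost cells within the 42 hours of treatment, which is unlikely with LSD1 inhibition alone.

The inhibitor might also reduce gentamycin entry through the transduction channels. Nothing here particularly suggests that, and cells spared that way would still be real survivors. It would affect your explanation of the protection without changing the expected count. A brief labelled-gentamycin uptake assay would address it if you later claim an LSD1 mechanism.

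Expect middle-turn counts below vehicle, roughly halfway between gentamycin alone and vehicle, given that apoptosis accounts for most of the loss. For illustration, if gentamycin leaves 40% of the vehicle count, the inhibitor should leave about 70%. Any substantial non-apoptotic death would put it somewhat below that midpoint.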